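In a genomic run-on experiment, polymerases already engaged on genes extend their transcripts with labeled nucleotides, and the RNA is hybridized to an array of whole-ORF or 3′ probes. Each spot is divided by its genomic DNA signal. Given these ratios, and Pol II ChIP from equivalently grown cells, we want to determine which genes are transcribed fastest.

Genomic DNA captures probe efficiency but misses the 3′ skew of labeling. Thus, expressing log2 signals as z-scores, average run-on at length L is R(L) = biology(L) + artifact(L). ChIP skips that labeling, so assume its average is C(L) = biology(L). Hence artifact(L) = R(L) − C(L).

This varies continuously with length, so one offset between probe designs cannot remove it. Estimate R and C by lowess separately for each design. Then corrected log2 rate = (run-on z − R + C) × SD + mean, using the original run-on log2 standard deviation and mean. Evidence covers one yeast platform, so check that your curves actually differ.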